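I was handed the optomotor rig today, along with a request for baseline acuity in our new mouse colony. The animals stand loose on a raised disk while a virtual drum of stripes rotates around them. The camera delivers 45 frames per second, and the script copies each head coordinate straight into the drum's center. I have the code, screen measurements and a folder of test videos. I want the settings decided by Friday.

My instinct is to leave that direct copy alone, since it minimizes lag. But what does the mouse see? It moves, and a moment later the bars on one side balloon. If it takes that for an approaching object, it will jump, and my script will answer with another lurch. I could be measuring that back-and-forth along with its eyesight.

So I want a sluggish center, even with perfect coordinates. I'll average the latest 30 positions, about two thirds of a second, seeding the buffer with the first good fix. Rotation and the angles I score will stay outside the average. A dead zone won't do, since big jumps would survive it.

The videos can't flinch, so I need to book animals. I'll overlay head and center traces, hunt for alternating shifts and jerks, and widen the window until there are none. Support for this effect is anecdotal, which makes my own check essential. Then I'll freeze the setting and divide the logged offsets by screen distance to see how much spatial frequency error I've accepted.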